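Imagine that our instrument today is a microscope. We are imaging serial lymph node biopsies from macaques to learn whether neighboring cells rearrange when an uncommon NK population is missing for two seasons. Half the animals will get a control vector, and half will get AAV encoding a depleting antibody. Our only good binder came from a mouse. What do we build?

Build the simplest version and pilot it. Mouse origin alone does not condemn an antibody. Our pessimism comes largely from HIV antibodies, whose extensive mutation tracks with immune rejection. So retain the mouse variable domains, attach rhesus IgG1-LS, and add three miR-142 target sites. Inject seronegative animals intramuscularly with AAV9 at 3 × 10^12 genome copies/kg. Depletion can persist for months without immunosuppressants, which would alter the very nodes we are imaging. The precedent is slim, so tag the heavy chain and stain late biopsies for coated survivors.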